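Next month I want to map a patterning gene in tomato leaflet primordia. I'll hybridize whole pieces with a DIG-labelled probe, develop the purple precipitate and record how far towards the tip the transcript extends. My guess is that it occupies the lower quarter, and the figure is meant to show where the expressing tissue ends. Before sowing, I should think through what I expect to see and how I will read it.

If my guess is right, I expect a purple base. But I could get the same picture if expression continues further up. In *Callitriche japonica* leaf primordia, colour staining shows SPCH only at the very base, while tyramide fluorescence with clearing and confocal imaging also shows apical cells, overlapping MUTE. Lower sensitivity might explain that, as might stage or other differences between the protocols. For my tomato gene it is a risk to check, and since my figure is about an edge, the check comes first.

First, I'll sort primordia by size so that age doesn't get confused with detection. I'll prepare and hybridize one matched batch according to the fluorescence protocol, using the same antisense probe throughout and carrying sense-probe material alongside.

Second, I'll divide the batch when I reach detection. One share gets my regular colour development, one gets longer development and one gets fluorescence. Each needs its own sense control, since longer staining could simply raise background.

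Third, I'll copy the working fluorescence procedure before changing any part. That means mouse anti-DIG antibody, goat anti-mouse antibody, Alexa Fluor 488 tyramide amplification, two days in 1% Calcofluor White in ClearSee, and confocal imaging. I'll keep the DIG label, because a FITC version of a working probe can fail.

Fourth, I'll compare the uppermost positive cells across the shares. Fluorescence counts only if it forms clustered granular dots that aren't in the sense control. I'll label blank tissue as having no detected signal, since either method can miss expression.

If the three edges coincide, regular staining does as well as fluorescence for this probe, stage and preparation, and I'll keep it. If longer development reaches the same extra cells with a blank control, I'll try that cheaper route. If only fluorescence shows them, I'll make the figure with fluorescence.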